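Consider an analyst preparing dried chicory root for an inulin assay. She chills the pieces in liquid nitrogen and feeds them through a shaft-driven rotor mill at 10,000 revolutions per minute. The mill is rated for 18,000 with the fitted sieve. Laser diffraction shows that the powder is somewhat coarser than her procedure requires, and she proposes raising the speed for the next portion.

Higher settings can give coarser powder in mills with a magnetically driven impactor, possibly because the field reverses before the stroke finishes. With those machines, one compares rates before choosing a grinding time.

This analyst's rotor is turned by a shaft and has no stroke to interrupt. Greater speed produces harder impacts and generally finer powder, so her proposal is sound. She should raise the speed within the rated limit, keep the root cold, feed it slowly and measure again. If it remains too coarse, she should fit a finer sieve.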